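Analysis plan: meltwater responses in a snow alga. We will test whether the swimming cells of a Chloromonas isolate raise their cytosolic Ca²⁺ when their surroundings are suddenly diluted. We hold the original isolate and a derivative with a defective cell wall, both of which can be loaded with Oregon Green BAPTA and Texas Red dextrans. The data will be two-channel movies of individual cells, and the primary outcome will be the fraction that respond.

The primary analysis will use the walled isolate. Although freer swelling might seem to favour the derivative, wall-deficient Chlamydomonas can remain silent under dilution that excites most walled cells. That evidence is limited and may not extend to Chloromonas, so we will record both lines side by side.

Cells will pass rapidly from buffer into deionized water containing 50 µM CaCl₂, because mild dilution may trigger nothing. We will acquire 4 frames per second, lightly smooth each green/red ratio, R, and fit its baseline, R₀, by asymmetric least squares. An event will require R/R₀ above 1.03 for at least two consecutive frames. Chlamydomonas spikes reach only about 6% with these dyes, so a 10% cutoff could discard most real events. Unstimulated recordings will establish whether 3% suits our species.

Silent derivative cells will receive 120 mM NaCl to test the dye, since wall-deficient cells can be the more responsive type under salt. If none of n cells responds to dilution, we will report a 95% upper bound of roughly 3/n.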